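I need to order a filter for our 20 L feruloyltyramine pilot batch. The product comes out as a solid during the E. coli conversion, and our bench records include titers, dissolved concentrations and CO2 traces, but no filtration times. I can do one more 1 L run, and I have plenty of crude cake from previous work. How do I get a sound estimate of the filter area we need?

Run the bench batch unseeded, allow the supersaturation peak, and filter it fresh, then plan the pilot the same way. Adding old cake suppresses the peak but can cause clogging without improving titer or preventing the temporary respiration dip. Refrigeration beyond two days also hampers filtration, so either choice could distort your estimate.

Time the broth through 16–40 µm sintered glass. At equal pressure, solids content and filtration time, pilot area is roughly bench area multiplied by the volume ratio. Evidence on seeding is sparse and bench-scale, so confirm filterability with fresh pilot broth.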